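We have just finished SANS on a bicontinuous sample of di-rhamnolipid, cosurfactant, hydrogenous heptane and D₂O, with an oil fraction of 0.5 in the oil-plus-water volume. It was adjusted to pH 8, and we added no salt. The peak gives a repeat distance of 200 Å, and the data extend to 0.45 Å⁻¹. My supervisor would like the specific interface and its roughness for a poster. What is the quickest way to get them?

Most people would fit I = Kq⁻⁴exp(−q²t²) and quote the output. Here, extra scattering, possibly from the sugar headgroups, can shrink the roughness t and inflate S/V. Subtract an independently fixed background, fit, and plot q⁴exp(q²t²)I against q. Your sample may show no plateau. If a shoulder survives reasonable changes in background and t, withhold both values rather than narrowing the range. If the plot is flat, label them apparent. Either way, compare S/V with the model-dependent estimate 14φ(1−φ)/d, about 0.018 Å⁻¹ for your sample. A clearly larger value is probably inflated.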